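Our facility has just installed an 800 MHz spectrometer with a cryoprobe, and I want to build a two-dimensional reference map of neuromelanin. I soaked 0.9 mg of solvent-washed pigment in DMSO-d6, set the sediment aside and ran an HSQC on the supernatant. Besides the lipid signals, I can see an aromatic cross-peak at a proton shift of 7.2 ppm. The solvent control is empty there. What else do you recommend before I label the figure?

First find out which cross-peaks survive repeated extraction of your sediment. Roughly 95% of the pigment stays solid, which exaggerates any readily soluble material it carries. A cryoprobe boosts those contaminants along with everything else, and a solvent control never contains them.

Give the sediment 0.7 mL of new DMSO-d6 and two days of very slow stirring, leaving out sonication. Centrifuge, collect the clear liquid, and repeat once or twice. Record matching WATERGATE proton spectra of all extracts, including your first. You should need fewer than the 8,000 or so scans used at 400 MHz, so choose the number from the signal-to-noise ratio at 5.1 ppm.

Then measure diffusion with water suppression, initially using 32 gradient strengths, 2 ms pulses and a 200 ms delay. Anything faster than the 5.1 ppm resonance is suspect.

Label only peaks that pass both checks. Dolichol's cross-peak near 5.1/125 ppm should qualify, whereas your aromatic signal will probably disappear. Describe the map as mainly showing the pigment's lipids, since melanin itself is effectively invisible here.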